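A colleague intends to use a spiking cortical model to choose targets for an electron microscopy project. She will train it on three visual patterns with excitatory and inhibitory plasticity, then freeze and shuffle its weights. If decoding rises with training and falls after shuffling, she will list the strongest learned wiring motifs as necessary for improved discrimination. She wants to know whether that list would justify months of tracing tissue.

The tracing proposal rests on a claim that her comparison cannot support. When plasticity boosts inhibition in simple simulated classification, freezing and shuffling can abolish decoding, yet a random network with the same final balance gains almost as much as the trained one. She could spend months seeking motifs that the improvement never needed.

Before choosing targets, she should compute the inhibitory-to-excitatory ratio g at both ends of training, taking each strength as weighted mean peak conductance × decay time × |rest − reversal|. She should then sample new weights from the starting distribution, multiply the inhibitory ones by the ratio of final to initial g, and keep them fixed. This network and the initial and trained ones need shared stimuli, separately trained readouts and held-out scoring over several seeds.

A large shortfall calls for further matching of each connection type's mean and of stimulus-driven rates, irregularity and synchrony. Even a surviving gap could come from weight distribution or continuing plasticity as well as arrangement. If the random network recovers most of the gain, she should drop this justification for tracing.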